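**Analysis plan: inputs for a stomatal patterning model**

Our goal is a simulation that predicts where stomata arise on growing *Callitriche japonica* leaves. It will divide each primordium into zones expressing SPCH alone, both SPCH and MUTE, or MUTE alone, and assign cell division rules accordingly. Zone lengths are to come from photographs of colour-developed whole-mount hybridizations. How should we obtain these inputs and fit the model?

The natural first move is to measure each purple region and fit the model to those lengths. That could shrink or erase the shared zone and distort the fitted division rules. SPCH stains only at the base of these primordia, while fluorescence also detects it apically, inside the MUTE domain.

We will therefore settle the boundaries before fitting anything. For each probe and modelled stage, one batch of equally sized primordia will undergo the fluorescence protocol through DIG-probe hybridization. It will then be split among customary colour development, lengthened development and fluorescence, each paired with a sense control. The fluorescence samples will receive mouse anti-DIG, goat anti-mouse and Alexa Fluor 488 tyramide, then spend two days in 1% Calcofluor White in ClearSee before confocal imaging. Positive cells must contain clustered granular dots not seen in controls.

Where all three boundaries agree, customary stains will supply the lengths. Where lengthened development recovers the same extra cells with a blank control, we will use it. Where fluorescence alone extends a domain, we will fit the model to the fluorescence boundaries.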